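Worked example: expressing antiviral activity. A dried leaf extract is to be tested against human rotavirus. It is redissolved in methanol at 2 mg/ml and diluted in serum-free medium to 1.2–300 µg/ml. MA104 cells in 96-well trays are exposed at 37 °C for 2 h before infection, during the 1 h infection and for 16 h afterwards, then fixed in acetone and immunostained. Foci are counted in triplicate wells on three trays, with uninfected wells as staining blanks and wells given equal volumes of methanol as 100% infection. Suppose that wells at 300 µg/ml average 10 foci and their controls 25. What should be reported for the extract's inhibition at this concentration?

A focus assay needs healthy cells to make viral antigen, and an extract brings its solvent into the well with it. Reaching 300 µg/ml from a 2 mg/ml stock means that 15% of the medium is methanol, roughly 3.7 M. Cell assays normally keep this near 1% or below. Nineteen hours at 15% without serum is likely to damage or kill much of the monolayer, even allowing for evaporation.

The arithmetic gives 100 × (1 − 10/25) = 60% inhibition, but the 25 control foci would themselves come from injured cells. Matching the solvent does not rescue the comparison, because a little extra toxicity from the extract could remove more foci without any action on the virus. The staining blanks cannot settle this either.

Report this concentration as not interpretable because of excess solvent. Repeat with a stock of about 60 mg/ml, in DMSO if necessary, holding solvent at 0.5% throughout. Include solvent-free infected wells and a parallel viability assay, and calculate inhibition only where the cells remain healthy.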